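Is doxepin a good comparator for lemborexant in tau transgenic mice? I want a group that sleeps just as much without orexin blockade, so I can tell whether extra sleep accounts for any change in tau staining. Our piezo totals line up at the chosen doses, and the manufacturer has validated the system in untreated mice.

It serves that purpose only if EEG/EMG confirms equal sleep on the drugs. Accuracy in untreated mice does not settle this, because doxepin can leave animals awake yet still and breathing steadily, which piezo reads as sleep. Much of its apparent gain could be false.

Implant a subset and test vehicle, doxepin and lemborexant exactly as you dose them. Require confidence limits on the drug difference in total and NREM sleep that are small beside the gain. Without that, less tau under lemborexant could simply mean that those mice slept more.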